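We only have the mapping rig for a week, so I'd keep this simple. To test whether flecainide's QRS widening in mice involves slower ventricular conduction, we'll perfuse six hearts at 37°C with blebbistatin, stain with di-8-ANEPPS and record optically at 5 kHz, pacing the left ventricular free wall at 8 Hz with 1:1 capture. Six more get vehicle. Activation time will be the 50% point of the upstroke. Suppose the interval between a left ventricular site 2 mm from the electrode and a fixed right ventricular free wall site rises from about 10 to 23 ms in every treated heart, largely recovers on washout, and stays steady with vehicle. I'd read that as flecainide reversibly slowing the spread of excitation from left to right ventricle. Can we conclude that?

The claim rests on a longer interval between two recording sites, so the issue is whether anything other than slower spread could add 13 ms. Flecainide raises the pacing threshold and can delay the response to the stimulus, but that delay is common to both sites and cancels on subtraction. The stimulus also excites some surrounding tissue directly, and that region could shrink under the drug. However, crossing the whole 2 mm to the first site normally takes only about 3 to 6 ms, and most of any change there would again be shared. Fixed pacing with 1:1 capture removes rate differences, which matter for a use-dependent blocker.

The optical signal averages over depth, and flecainide will probably broaden its upstroke. The 50% point is fairly insensitive to broadening, though, and an artefact would have to shift one site 13 ms more than the other, which is implausible for upstrokes normally lasting a few milliseconds. Sampling every 0.2 ms is ample.

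The reagents deserve a look too. Di-8-ANEPPS can cause photodamage and may itself affect conduction, while blebbistatin is light-sensitive and can precipitate in vessels. Both are present in the vehicle hearts, where the interval stays steady, and cumulative injury or rundown would not largely reverse on washout. Either might modify the size of the response, but the change would still follow the arrival and removal of flecainide. Cooling during a solution switch would also appear with vehicle, and would need to be drastic to double the interval.

Finally, two sites cannot distinguish uniform slowing from local block or a changed route, including altered Purkinje involvement. That would matter for a claim about local conduction velocity, but each of these still means that excitation takes longer to spread from left to right, which is all that is proposed.

If the results come out as described, you can conclude that flecainide reversibly slows left-to-right ventricular spread in these paced hearts, supporting a conduction contribution to QRS widening. Use the week as planned.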